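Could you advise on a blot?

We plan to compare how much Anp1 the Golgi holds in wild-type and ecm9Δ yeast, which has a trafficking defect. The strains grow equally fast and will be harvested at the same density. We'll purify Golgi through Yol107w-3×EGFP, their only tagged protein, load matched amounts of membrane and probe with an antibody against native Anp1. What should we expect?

Growth phase is the usual worry, but your matched cultures take care of it.

Following a wall-building enzyme in a trafficking mutant does recall a trap. Attachments can disable their carriers, as when a tail tag silences a light-driven pump. Tagging Anp1 or Mnn9 can make ecm9Δ strains unobtainable, probably by weakening the enzyme, and their depletion from the Golgi can mimic lost cisternae.

But obstruction needs an attachment in the living cell, and your Anp1 meets its antibody only on the blot. Depletion, meanwhile, is the very quantity you want.

Expect a weaker Anp1 band from the mutant. Your tag is on Yol107w, which tolerates it in both backgrounds, so purify and blot as planned, and report the difference as reduced Golgi Anp1.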